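When a score responds to an incidental trait, selecting high scorers also selects for that trait.

Disease genes, for example, look unusually connected beside random genes in an interaction network. But they cluster in biological functions whose members have unusual connections anyway. Comparing them with other genes of the same functions usually narrows the gap. In any field, an exceptional score must be judged against what the background trait predicts.

**Exercise**

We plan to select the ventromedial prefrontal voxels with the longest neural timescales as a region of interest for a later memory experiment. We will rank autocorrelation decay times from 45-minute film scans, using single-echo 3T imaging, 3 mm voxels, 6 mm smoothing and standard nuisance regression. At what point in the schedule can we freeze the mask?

**Solution**

The candidates differ in more than neural dynamics, and taking the top of a ranking concentrates anything that raises it. Voxels correspond to genes, decay time to connectivity, and signal quality near the sinuses to biological function.

The analogy cannot supply the direction. Empirically, voxels with a lower temporal signal-to-noise ratio (tSNR) can show longer autocorrelation, probably because their noise varies slowly. The mask could therefore commit the memory experiment to the worst-recorded tissue. Not every laboratory finds this, so test it locally.

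Freeze the mask only after a second acquisition, ideally on another scanner. In each dataset, calculate tSNR as the mean before denoising divided by the temporal standard deviation, and plot decay against it. Unlike gene function, tSNR is a single continuous quantity, so adjust by regression, separately for each dataset. Correlate the residual maps and, if they agree, choose voxels that remain slow in both.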